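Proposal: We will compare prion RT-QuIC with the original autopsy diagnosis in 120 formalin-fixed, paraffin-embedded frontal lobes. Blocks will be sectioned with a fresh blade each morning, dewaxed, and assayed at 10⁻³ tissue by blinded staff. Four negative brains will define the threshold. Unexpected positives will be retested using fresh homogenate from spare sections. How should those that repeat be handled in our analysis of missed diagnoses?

Review: Bias from knowing the diagnosis is already covered by your blinding.

My concern is that the confirmation shares its history with the first test. Two results can agree because both inherit an error from a common step, and agreement then says little about the original specimen.

Your spare sections come off the same blade as the first ones. Prions from an earlier block can therefore appear in both homogenates, and you would record a missed diagnosis. In addition, dewaxed negative brain can react at 10⁻² to 10⁻³, usually in a single well. Such reactions may fade on retesting, but four controls could easily miss them and give too low a threshold. Not every laboratory sees negatives react, and whether carry-over explains the difference is unknown.

Please count a discordant case only after it has been cleanly recut and retested. For all cutting, trim the exposed face with an unused blade, then change to another for the sample. Before the main series, titrate dozens of identically treated negatives and a range of positives from 10⁻² to 10⁻⁸. Recut reactive negatives before settling on a dilution, as needless dilution loses weak cases. Then commit to the one that discriminates best, starting with 10⁻⁴ tissue (1:1,000 of a 10% homogenate). Set the threshold five standard deviations above the negative mean, and verify both settings on independent known samples.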